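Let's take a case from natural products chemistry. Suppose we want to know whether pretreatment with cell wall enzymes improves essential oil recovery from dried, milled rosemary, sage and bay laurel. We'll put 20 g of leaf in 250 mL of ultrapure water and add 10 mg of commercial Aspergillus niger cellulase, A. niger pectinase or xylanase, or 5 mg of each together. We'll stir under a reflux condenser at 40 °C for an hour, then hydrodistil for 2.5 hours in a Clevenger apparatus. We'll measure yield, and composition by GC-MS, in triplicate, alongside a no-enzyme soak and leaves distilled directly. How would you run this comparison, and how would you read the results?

Let's draw three boxes for each herb: direct distillation, soak alone, and soak with enzyme. The step from the first to the second measures warm stirring and rehydration. The step from the second to the third measures what the enzyme adds, so our design separates the two effects.

Could the enzymes be inactive in ultrapure water? Once we add 20 g of leaf, the liquid is a plant extract whose acids and salts set the pH, probably at roughly 5 to 6. These fungal enzymes generally work in mildly acidic conditions, and 40 °C suits them. We might be somewhat off the optimum, but near-total inactivity from lack of buffer is unlikely. We can confirm by measuring slurry pH and comparing released reducing sugars with the soak control, allowing for sugars in the enzyme preparation.

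Next we ask whether digestion has much oil left to release. Rosemary and sage hold theirs largely in surface glands, while bay has internal oil cells, which milling partly opens. Boiling for 2.5 hours should recover most of it anyway. That limits the likely gain without invalidating the comparison. With roughly 0.2 to 0.5 mL per flask, each 0.01 mL represents 2 to 5%, so very small gains will be hard to resolve.

We would run it as planned, using one milled lot per herb and matching stirring, distillation rate and collection, with yields on a dry-mass basis. We would judge every enzyme against the no-enzyme soak, remembering that the mixture contains 15 mg in total and so cannot by itself demonstrate synergy. The likeliest result is little or modest additional yield and broadly similar major constituents. If enzyme and soak both beat direct distillation equally, we credit soaking. If an enzyme clearly beats the soak, we credit that preparation. If they tie, we conclude that it offers no detectable benefit at this dose and duration.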